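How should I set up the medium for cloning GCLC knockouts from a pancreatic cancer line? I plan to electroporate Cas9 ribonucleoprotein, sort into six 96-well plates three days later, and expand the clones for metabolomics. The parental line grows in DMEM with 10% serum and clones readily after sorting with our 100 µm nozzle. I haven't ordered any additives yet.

**Best answer:** Sorting stress is the usual fear, but your parental line already tolerates that sorter. Think instead about keeping isolated cells alive for weeks without something they normally make. It is tempting to block the most famous consequence of the shortage, or to supply a derivative designed to enter cells. Each choice rests on an assumption, either that the famous consequence is the fatal one or that the derivative really replenishes the supply.

For glutathione, those choices are a ferroptosis inhibitor and the ethyl ester. If they fail, your plates will favour cells with a working allele, and you may blame the guide.

GCLC-null pancreatic cancer cells can die largely by apoptosis, without accumulating lipid peroxides, perhaps because GPX4 gets by on other thiols. Vitamin E then does nothing, and even 3 mM ester can leave glutathione depleted.

Use 3 mM plain reduced glutathione with 100 µM β-mercaptoethanol. For 100 mL of medium, dissolve 92 mg of glutathione freshly in water, and add 182 µL of 55 mM β-mercaptoethanol. Keep both present from the sort onward, and hold on to small, late colonies. Glutathione alone can look adequate over four days and still yield almost no clones.

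Labs don't all see the same behaviour, so check your confirmed knockouts. Withdraw the supplements for 96 hours, and follow viability and BODIPY C11 oxidation beside a ferroptosis-positive control. If lipid peroxides rise and 10 µM vitamin E rescues, add ferroptosis protection.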